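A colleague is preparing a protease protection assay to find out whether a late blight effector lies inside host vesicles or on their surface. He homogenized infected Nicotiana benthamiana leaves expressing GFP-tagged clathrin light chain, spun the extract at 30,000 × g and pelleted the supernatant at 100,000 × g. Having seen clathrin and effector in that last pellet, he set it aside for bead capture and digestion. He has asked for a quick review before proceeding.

The starting fraction should change before any protease is added. Effector that co-purifies with clathrin comes chiefly from the 30,000 × g pellet, which he treated as waste. His choice suits the size of free coated vesicles, but plants uncoat slowly, and the cargo probably resides in larger compartments that still bear clathrin.

His blot offers no reassurance, because the two proteins need not share a membrane. Capture from his pellet is likely to give so faint an effector band that digestion could not be judged. Digesting the crude pellet would also mislead, as the pathogen's own vesicles might protect the effector.

He should prepare fresh extract, resuspend the slower pellet without detergent and isolate compartments on anti-GFP beads. A parallel capture of the faster pellet from the same amount of leaf is worthwhile, because few effectors have been examined and the difference is unquantified. Total eluted effector and the effector-to-bait ratio will settle the choice.

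He can then treat intact captured material with buffer, protease, or protease plus Triton X-100. Protection that disappears with detergent would support an internal location.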